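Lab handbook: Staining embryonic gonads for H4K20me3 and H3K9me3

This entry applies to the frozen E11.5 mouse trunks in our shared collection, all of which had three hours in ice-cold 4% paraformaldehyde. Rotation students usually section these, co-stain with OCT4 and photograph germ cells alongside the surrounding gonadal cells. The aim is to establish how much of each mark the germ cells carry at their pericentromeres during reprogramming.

1. Thaw sections and wash in PBS to remove embedding medium.
2. **Fix again for 30 minutes at 37 °C**; 4% paraformaldehyde is reasonable. Otherwise germ cells can seem to lack marks they still carry. Ten minutes at room temperature is insufficient.
3. Rinse, block and stain without heat retrieval, because cryosections need none.
4. Never accept bright somatic cells as validation, because they stain even when germ cells are falsely negative.
5. Verify differences in fresh nuclear spreads, which are more consistent. Record loss only when both preparations show it.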